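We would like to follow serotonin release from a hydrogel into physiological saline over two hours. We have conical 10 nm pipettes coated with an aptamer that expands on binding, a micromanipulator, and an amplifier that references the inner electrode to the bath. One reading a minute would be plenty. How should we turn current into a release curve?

A charged, tapered pore conducts differently in each direction, so you have two possible readouts. They need not be equally useful: when one process changes two things, the changes can add up in one readout and hide each other in the second.

Expansion dilutes the layer's charge, lowering the large current and raising the small one. It probably also speeds ions through the layer, raising both. Following the large current could therefore suggest that your gel releases almost nothing.

Use the low-current branch, where the effects add and serotonin gives a rise. Locate it with a full sweep, expecting it at positive bias. Calibrate fractional change near +0.5 V in your saline, finding where it saturates and checking that a scrambled sequence stays flat. Then sweep once a minute beside the gel, and convert the +0.5 V values that lie within your working range.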